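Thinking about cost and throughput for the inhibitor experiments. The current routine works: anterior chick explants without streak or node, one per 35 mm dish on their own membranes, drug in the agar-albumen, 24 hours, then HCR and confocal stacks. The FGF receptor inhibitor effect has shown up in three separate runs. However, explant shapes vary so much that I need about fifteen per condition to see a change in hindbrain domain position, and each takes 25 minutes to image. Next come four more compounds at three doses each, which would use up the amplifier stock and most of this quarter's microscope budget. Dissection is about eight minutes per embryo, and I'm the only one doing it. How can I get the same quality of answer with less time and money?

Screen each compound at one dose, reduce the shape variation, and stop taking confocal stacks of everything. The full design is 180 explants before controls, or 75 hours of imaging and 24 of dissection.

If you leave the streak slot open and the explant free to spread, the neural halves can collide and protrude backwards, displacing the hindbrain domain mechanically. Push the edges together and burn a close ring of spots into the membrane with a soldering iron at about 250°C. The saving in numbers is uncertain, so compare scatter in one vehicle and FGF inhibitor run, which also checks that the effect holds in closed explants.

Domain position should only need a widefield image or a few 5x or 10x planes, at two or three minutes each. Check this first by reimaging or downsampling your FGF inhibitor samples and seeing whether the effect survives. On the same data, try expressing boundary position as a fraction of neural length, or domain size as a fraction of neural area. If the scatter falls by 30%, you need about half as many explants. Keep the raw measurements too, since drugs may change growth.

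Then run the highest tolerated dose of each compound, with shared vehicle controls and a few FGF inhibitor positives in every run. Keep fifteen per condition until the pilot or reanalysis justifies fewer, and add lower doses only for hits. That makes 60 treated explants initially. Cut to an eyepiece graticule within a narrow stage window, and exclude damaged pieces before assigning treatments.

For HCR, trim off spare tissue and pool each condition in 100 to 150 µl, with only the essential channels. Test half-strength hairpins on spare controls before committing. If widefield proves too blurry, coarse confocal stacks with 10 to 15 µm steps should still save most of the time.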